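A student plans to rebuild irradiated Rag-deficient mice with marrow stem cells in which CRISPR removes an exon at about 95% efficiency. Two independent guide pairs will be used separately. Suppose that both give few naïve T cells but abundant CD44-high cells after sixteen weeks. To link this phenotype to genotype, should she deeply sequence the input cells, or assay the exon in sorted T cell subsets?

Off-target cutting is an unlikely explanation when independent guides agree. The important feature is that a slightly mixed population must grow to fill an empty compartment. Growth weights each founder by its success, so the starting proportions need not survive.

If losing the exon impairs T cells, descendants of the unedited stem cells could expand in the depleted host, acquiring CD44 as they divide. However accurately the input was sequenced, she might then attribute a memory bias to a mutation that those cells lack.

CD4-Cre knockouts show how little is needed. When naïve cells are lost, undeleted cells starting below 1% can take over CD44-high subsets in either lineage, even in young animals with normal CD44-high frequencies. Edited marrow warrants the same suspicion, though only a direct test can confirm it.

She should therefore sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages. In each, she should measure the exon by genomic qPCR, normalised to an unaffected locus and to unedited cells. If the CD44-high cells largely retain it, the finding is that mutants fail to persist or compete, with no evidence that they become memory cells.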